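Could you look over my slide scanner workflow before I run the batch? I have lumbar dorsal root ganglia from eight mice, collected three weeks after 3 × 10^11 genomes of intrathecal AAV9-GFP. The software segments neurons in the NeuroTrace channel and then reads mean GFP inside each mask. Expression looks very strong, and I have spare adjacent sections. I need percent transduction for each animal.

Add a search of the GFP channel outside your masks. At this dose, some very bright neurons lose NeuroTrace staining, so your software would skip them and understate transduction. On unsaturated scans, count unmasked green cells with neuronal size, shape and a nucleus (A). With N masked neurons, P of them positive, report 100 × (P + A)/(N + A) beside 100 × P/N. This correction is unvalidated, and the gap may be small.

Also score your spare sections blind, using hematoxylin and eosin, for satellite cell nodules replacing neurons. If you find lesions, your percentage describes survivors.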